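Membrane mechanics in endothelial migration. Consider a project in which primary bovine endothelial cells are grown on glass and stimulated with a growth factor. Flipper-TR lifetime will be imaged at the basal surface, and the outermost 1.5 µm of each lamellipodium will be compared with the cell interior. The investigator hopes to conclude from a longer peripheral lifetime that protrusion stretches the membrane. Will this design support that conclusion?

The comparison is insufficient. On glass, a 1–2 µm high-lifetime rim occurs at retracting U2OS and RPE1 edges and persists in actin-arrested micropatterned HeLa. Endothelial cells may share it, and it could fill the chosen band. Profile at least 10 µm inward from protruding and retracting edges, then repeat in cells remaining spread after latrunculin A (1 µM, 30 min). If retracting and arrested edges are flat, use the raw profiles. If they peak, exclude that rim and test for a longer decline at protrusions that arrest removes.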